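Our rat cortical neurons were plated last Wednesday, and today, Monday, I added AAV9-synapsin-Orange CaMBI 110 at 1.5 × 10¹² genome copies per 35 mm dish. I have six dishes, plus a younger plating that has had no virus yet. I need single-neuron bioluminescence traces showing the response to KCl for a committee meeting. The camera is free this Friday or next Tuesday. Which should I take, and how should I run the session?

Neurons that overexpress Orange CaMBI 110 develop fluorescent puncta, after which they emit little light and no longer respond to KCl. At your dose this can be extensive by day 5, so take Friday, which is day 4. Waiting until Tuesday for brighter cells could leave few usable ones. Transduce the younger plating this Friday to make Tuesday a proper backup.

The evidence for that timing is slim, so count punctate cells at high power daily from Thursday. Confirm that fluorescence is diffuse and that one spare dish brightens with KCl. Should it be dim, only faint, diffuse cells merit waiting. If they are punctate, use the younger plating earlier or with less virus.

Image with 100 µM furimazine, a high-aperture 40× lens, no emission filter, 2×2 binning and 2-second frames, then bring potassium to about 30 mM. Exclude punctate cells before plotting anything, and give your committee the excluded fraction. Fit each unstimulated baseline B(t) as an exponential decay to a plateau, and plot L(t)/B(t) − 1, where L is background-subtracted light.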